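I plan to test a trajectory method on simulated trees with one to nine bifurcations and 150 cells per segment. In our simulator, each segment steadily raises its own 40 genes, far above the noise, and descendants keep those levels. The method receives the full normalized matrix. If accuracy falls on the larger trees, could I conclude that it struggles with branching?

You are raising difficulty by asking a generator for more structure, which can make the data stray from their labels. A method then loses marks for describing its input correctly. In Splatter's paths mode this happens because nothing keeps new branches away from old ones, so distant segments end up close together and get joined.

That requires a branch to be able to travel back towards another, and yours cannot. Each segment moves along genes that no other segment changes, and nothing is undone. Non-adjacent segments therefore always differ by the whole programme of at least one intervening segment.

So yes, a reproducible decline would show that the method, including any embedding it makes, handles larger trees of this kind less well. Keep all nine levels, plot accuracy against bifurcation count, and report the trend.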